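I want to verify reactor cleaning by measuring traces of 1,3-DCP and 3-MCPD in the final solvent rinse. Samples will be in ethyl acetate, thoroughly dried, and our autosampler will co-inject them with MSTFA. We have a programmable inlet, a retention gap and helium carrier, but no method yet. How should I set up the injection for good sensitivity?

Best answer: Most people would worry about water consuming the MSTFA, but your samples are dry. Think instead about how hard to drive the reaction, since beyond some point the losses can grow faster than the gains. In bacterial gene transfer, for instance, too many donor cells can kill the recipients and reduce the number edited.

Your equivalent is heat. The customary 200–250 °C probably clears MSTFA (boiling point about 130 °C) from the liner too soon, so residues could go undetected.

Start cool to keep the reagent there. Inject at 60 °C, ramp at 2 °C/s to 250 °C, and stay splitless for 120 seconds. Apparent yields can reach about 50–85%, against under half at a fixed 100 °C. Results vary from lab to lab, so compare the ramp with fixed 100 and 250 °C injections, four apiece, using absolute areas. Calibrate with labelled analogues under whichever wins.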